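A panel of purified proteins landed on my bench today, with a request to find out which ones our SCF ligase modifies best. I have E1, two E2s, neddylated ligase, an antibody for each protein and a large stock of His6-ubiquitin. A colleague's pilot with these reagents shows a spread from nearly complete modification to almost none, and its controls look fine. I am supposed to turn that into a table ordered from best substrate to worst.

What would make this table fair? My instinct is to give everything the same mix, but that is insufficient. Some substrates can be modified poorly with His6-ubiquitin and efficiently with the untagged protein, while others do not care. A control of the second kind would look perfect throughout. My most important decision is therefore to get untagged ubiquitin.

First, I need to know what the pilot means. I will take its weak proteins and one strong protein and compare both ubiquitins at matched concentrations, with all else constant. Selective recovery of a weak protein means the pilot was biased. A similar gain across the board points to a general problem with the tag or preparation. No gain sends me to the E2, folding, binding and any priming requirement. A Flag-ubiquitin lane would help show whether the trouble is peculiar to His6, though Flag needs validating too.

Second, I will set up the whole panel at 30°C with 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM E2 and 5 mM Mg-ATP, with and without 50 nM neddylated ligase. Samples go into SDS buffer at 0, 2, 5, 15, 45 and 90 minutes.

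Third, I will keep Cdc34 and UbcH5b in separate series. If UbcH5b is sluggish, I can use 1 µM E2 and 150 nM ligase throughout that series.

Fourth, I will probe for each substrate, measure its unmodified band U below saturation and calculate 1 − U(t)/U(0). The initial ligase-dependent slope sets the order, because different antibodies give incomparable ladders.

Could I use up the tagged stock on proteins that seem safe? Only after checking each against untagged ubiquitin. Little is known about how common or large the effect is, and surface charge is an untested explanation, so I cannot pick safe ones by inspection.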